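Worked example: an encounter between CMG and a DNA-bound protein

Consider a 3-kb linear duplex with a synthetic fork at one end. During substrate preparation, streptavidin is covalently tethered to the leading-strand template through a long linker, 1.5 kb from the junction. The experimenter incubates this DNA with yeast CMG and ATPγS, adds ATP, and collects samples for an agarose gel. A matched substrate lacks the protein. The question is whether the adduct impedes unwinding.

The amount of unwound DNA depends both on how many helicases load and on how well they travel. On a fork only tens of base pairs long, a closely tethered protein can lower the yield, apparently by crowding the loading site. Such substrates call for loading CMG before the protein is attached.

Here the adduct lies 1.5 kb away, about 500 nm along the DNA, and cannot crowd a helicase binding at the fork. Its covalent tether also rules out the spontaneous loss that affects streptavidin on duplex biotin-dT. Preparing the complete substrate in advance is therefore appropriate.

Proceed as planned. Load equal amounts of the two DNAs with the same CMG preparation, and add single-stranded competitor with the ATP to limit the reaction to one round. At each time, divide the released-strand signal by the total signal in the lane, and plot the two curves together. Provided that the control unwinds measurably, later or reduced product from the modified DNA can be read as impeded progress at the adduct.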